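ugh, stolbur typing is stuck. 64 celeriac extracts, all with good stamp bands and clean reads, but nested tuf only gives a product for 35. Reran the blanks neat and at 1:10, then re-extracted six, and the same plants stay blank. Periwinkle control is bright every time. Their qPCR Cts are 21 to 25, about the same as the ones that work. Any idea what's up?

My bet is the tuf primers. The standard nested set can miss many stamp positive samples, at least in beet, so I would switch primers before any more repeats. Similar Cts, good stamp products and repeatable failures largely rule out low titre, inhibition and bad extraction. A primer mismatch is plausible but unproven, and the periwinkle only shows that the primers suit that strain.

1. Amplify the original extracts with fusAF1/tufBR1, then semi-nest with fusAF2/tufBR1, choosing annealing temperatures by gradient on your periwinkle. This recovers most failures in beet but may differ in celeriac, so trial four blanks and two working samples, then run the rest.

2. Sequence the products, or digest separately with HpaII and TaiI, since HpaII alone scores tuf-d as tuf-b. The amplicon length differs, so amplify your references with the same primers.

3. Sort your existing stamp sequences by tuf success. If the 29 blanks have their own genotypes, that strongly supports a variant, though shared genotypes would not exclude one.

4. If blanks persist, run your original outer and inner pairs separately on the extracts for 40 cycles, with an annealing gradient down to about 8°C below usual, and sequence any product. An outer product also reveals the inner primer sites. If you find a mismatch, move the primer or add a degenerate base.

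5. If neither works, try the degenerate tuf barcoding primers of Makarova and colleagues (2012), or design flanking primers from published stolbur genomes. The barcode is shorter, so it may miss some typing positions. Sequence 16S from two or three blanks to check for a more divergent relative, such as 16SrXII-P.

Meanwhile, list the blanks as stolbur positive with tuf undetermined, because dropping them could hide a whole lineage. If tuf never cooperates, stamp plus secY will still characterise them.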